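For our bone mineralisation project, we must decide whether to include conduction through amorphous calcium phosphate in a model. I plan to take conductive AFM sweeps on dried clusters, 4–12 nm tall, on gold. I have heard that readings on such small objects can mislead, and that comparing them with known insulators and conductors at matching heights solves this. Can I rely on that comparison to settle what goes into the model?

You can rely on it to show which heights give interpretable readings, though your clusters may fall outside them. Without it, you could build an insulator into your model as a conductor. Even with dry samples, certain setups confuse the two up to tip heights near 20 nm, well past tunnelling distance. Other labs see insulators block current at a few nanometres, so test yours.

Sweep silica and gold particles spanning about 4–40 nm with the tip, force and substrate used for the clusters. Verify the tip on bare gold before and afterwards. Log the contacting tip's height above the substrate for each sweep, and plot the slope near zero bias against it. Where silica stays at the noise and gold stays high, you get a qualitative answer about the clusters.

If they are too low for that, probe a thicker piece whose topography shows it to be continuous. Conduction there would only make conduction in a cluster more plausible. Enter cluster conduction as a measured property only if it appears at heights where the references separate.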